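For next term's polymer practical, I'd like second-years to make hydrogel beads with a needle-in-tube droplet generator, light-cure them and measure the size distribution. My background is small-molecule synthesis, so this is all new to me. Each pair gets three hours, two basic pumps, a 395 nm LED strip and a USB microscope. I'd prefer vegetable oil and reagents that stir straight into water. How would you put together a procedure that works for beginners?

I'd use PEGDA 700 with the photoinitiator LAP in sunflower oil. Both reagents dissolve in water, LAP works at 395 nm, and you avoid neurotoxic acrylamide. Give each pair 2 mL of 20% PEGDA with 0.5% w/v LAP in a foil-wrapped vial, plus 50 mL of oil containing 2% PGPR, a food emulsifier that stops drops merging. Span 80 is a reasonable substitute. PEGDA 700 can solidify in a cool room, so warm it gently. Avoid Irgacure 2959, which barely absorbs at 395 nm, and water-dispersible TPO, whose surfactants can disturb droplet formation.

Build the generators beforehand by sealing a blunt 30G needle through a T-connector into clear PTFE or FEP tubing of about 1 mm bore. Use Luer-lock syringes and fill with oil first. Start with oil at 10 mL/h and aqueous at 0.5 mL/h, expecting drops several hundred micrometres across. Coil 1 m of tubing against the LEDs inside a foil-lined box, giving about four minutes of exposure. Keep the needle shaded, or it will cure shut.

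Allow 40 minutes for setup, an hour to collect at three oil rates, and the rest for imaging and cleanup. Wait ten minutes after each change. Students can photograph beads under oil beside a calibration scale, measure 50 per condition in ImageJ, and report the mean and coefficient of variation. Below 10% is a good result. Gloves and UV-blocking glasses are needed, as acrylates sensitize skin and the LEDs are bright.

Rehearse once, because LED strips vary widely. Cured beads stay intact in water and spring back when prodded. If they remain liquid, oxygen is probably inhibiting the cure, so move the LEDs closer, lengthen the coil or raise LAP to 1%. If you get a jet instead of drops, lower both flows. If drops merge, lower the aqueous flow or add emulsifier. Keep spare generators and some beads from your rehearsal, so that a pair with a blockage still has something to measure.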